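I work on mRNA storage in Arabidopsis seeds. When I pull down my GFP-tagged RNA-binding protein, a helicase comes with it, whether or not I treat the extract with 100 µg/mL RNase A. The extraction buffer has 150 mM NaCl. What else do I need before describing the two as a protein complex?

You need to exclude RNA that the enzyme never reached. Tightly packed mRNA particles can survive your treatment until salt loosens them. Set up extracts at 150, 450 and 600 mM NaCl, incubate each with and without your usual RNase dose, and then pull down. Compare helicase/bait between tubes of equal salt. If RNase removes the helicase only in the saltier extracts, sheltered RNA links them. Persistence everywhere supports a protein-mediated complex, while disappearance without enzyme is uninformative. This behavior rests on limited cell-culture evidence, so let your seed extracts decide.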